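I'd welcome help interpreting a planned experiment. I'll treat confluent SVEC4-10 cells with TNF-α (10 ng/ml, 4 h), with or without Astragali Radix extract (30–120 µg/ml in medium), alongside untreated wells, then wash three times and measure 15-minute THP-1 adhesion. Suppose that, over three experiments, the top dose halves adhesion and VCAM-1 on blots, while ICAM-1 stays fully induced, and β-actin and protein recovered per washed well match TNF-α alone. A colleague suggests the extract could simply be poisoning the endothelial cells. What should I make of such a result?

If an anti-inflammatory reading proved wrong despite these controls, the likeliest blind spot would be cells that were injured but still attached, since actin and recovered protein mainly report how much monolayer remains. Halving adhesion and VCAM-1 that way would require substantial dysfunction within four hours. Yet full ICAM-1 induction requires TNF-α signalling, transcription and translation in those same cells over the same period. General poisoning should blunt that too. Mild stress affecting VCAM-1 preferentially remains possible, but that would already be a selective effect. Outright cell loss is contradicted by the unchanged protein per washed well.

Another unseen step is carryover of extract onto the THP-1 cells. Three washes and only 15 minutes of contact make this unlikely to halve binding, and it would not explain the lower endothelial VCAM-1.

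The result therefore supports selective suppression of TNF-α-induced VCAM-1 with reduced monocyte adhesion, and poisoning is an unlikely explanation. Lower VCAM-1 plausibly accounts for the adhesion loss, because THP-1 cells bind it through VLA-4, although blocking VCAM-1 would be needed to establish that link. A live/dead stain at 120 µg/ml would document viability directly and should show little change.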